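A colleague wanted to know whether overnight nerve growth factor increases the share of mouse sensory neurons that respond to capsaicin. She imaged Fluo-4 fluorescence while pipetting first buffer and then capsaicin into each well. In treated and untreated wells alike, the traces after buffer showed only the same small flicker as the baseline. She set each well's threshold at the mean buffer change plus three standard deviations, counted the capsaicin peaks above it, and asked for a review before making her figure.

Her analysis is sound, and she can make the figure.

A threshold taken from buffer goes wrong when a pretreatment makes cells react to the push of the added liquid. Real calcium transients then enter the negative control, raise its standard deviation, and lift the threshold above many agonist responses. In that case, one caps each well's threshold at a fixed boundary between noise and real signals, and counts buffer responders separately against that boundary.

Here, buffer produced nothing beyond baseline flicker in either group. Her control therefore measures noise, as she intended, and mean + 3 SD is an appropriate way to summarize it. A cap placed above that noise would make little or no difference, so there is no reason to rescore the cells.

She should keep her thresholds, calculate the percentage of capsaicin responders in each well, and compare treatments across independent cultures. The legend should state the threshold rule, and a representative trace from each group should show both additions.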